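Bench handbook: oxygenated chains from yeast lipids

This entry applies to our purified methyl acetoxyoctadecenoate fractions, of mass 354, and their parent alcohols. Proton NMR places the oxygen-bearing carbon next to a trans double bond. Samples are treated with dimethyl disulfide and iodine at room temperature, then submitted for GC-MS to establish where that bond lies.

The acetate's product peaks arise mainly because methylthio replaces acetate at either end of the allylic unit, leaving a double bond.

1. Allow acetates four days, because little reacts in one. Expect somewhat over half as mono(methylthio) alkenes and only a quarter as tris(methylthio) products. These proportions have limited support, so check them with a standard.
2. Extract m/z 342 first, then 436 for tris products. Searching for the ordinary adduct at 448 misses both.
3. Subtract 86 from each thioether's diagnostic fragment to obtain the masses of the groups flanking the unit. Read across each peak, because the two isomers overlap.
4. Examine free alcohols after one day, without hydrolysis. They mainly give the normal bis(methylthio) adduct, which acetonitrile/HCl destroys, leaving mostly thioethers.
5. Hydrogenate a separate portion over Adams' catalyst before any hydrolysis, then acetylate, methylate and locate the oxygen by alpha cleavage. This is necessary because thioethers cannot show which end carried oxygen. The original double bond joins the unit's other two carbons.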